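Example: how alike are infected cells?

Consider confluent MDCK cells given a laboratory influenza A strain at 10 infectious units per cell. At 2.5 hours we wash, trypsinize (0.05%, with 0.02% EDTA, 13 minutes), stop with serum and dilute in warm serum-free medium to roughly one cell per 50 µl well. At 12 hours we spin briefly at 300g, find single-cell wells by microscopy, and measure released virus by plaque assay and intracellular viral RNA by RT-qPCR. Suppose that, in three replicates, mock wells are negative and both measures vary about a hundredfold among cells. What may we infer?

A plaque assay responds to infectious particles in the medium, while RT-qPCR responds to the target sequence, whether or not it belongs to an infectious particle. Leftover inoculum could contribute to either, and mock wells would not reveal it. However, washing, trypsinization and dilution to single cells leave very little free virus per well. Without replication, there would be almost no plaques and roughly tens to hundreds of input genomes, compared with the thousands or more expected in a productive cell. Carryover could affect the lowest values but could hardly generate the range.

If all cells were actually alike, the remaining spread would come from counting and recovery. A count of 100 plaques has a sampling error of about 10%, and a count of ten about 30%, while RT-qPCR scatter is typically around twofold or less away from its detection limit. The extreme low values are imprecise, but these errors fall far short of a hundredfold in two physically different assays.

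Detachment and solitary culture could also disturb replication. By 2.5 hours, however, entry and nuclear import are largely complete, and trypsin acts at the cell surface. Every cell receives the same brief treatment and then has over nine hours in warm medium to settle and produce virus. A shift in average yield or some added scatter is plausible. Creating the entire spread would require handling to cripple some cells while sparing others, and nothing given suggests that. Comparing the mean with the per-cell yield of a parallel monolayer would check how well the absolute values transfer.

The reasonable inference is that cells infected under the same conditions really differ widely, by about two orders of magnitude, in viral RNA content and infectious output by 12 hours. A population average conceals this heterogeneity. The ranges alone do not establish whether RNA content predicts yield, or whether the cause is cell state, infection timing, defective particles or chance during replication.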